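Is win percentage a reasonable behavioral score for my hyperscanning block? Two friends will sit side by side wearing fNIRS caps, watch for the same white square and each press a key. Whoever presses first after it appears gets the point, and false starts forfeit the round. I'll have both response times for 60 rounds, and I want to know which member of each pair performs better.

Yes, use win percentage. Wins become misleading when partners must press together within (RT1 + RT2)/8, because racing often satisfies that rule and dawdling makes it looser. Labs see mixed results with that game, so anyone running it should check pilot times and gaps.

Your point goes to whoever is first. Speed is the intended behavior, and there is no synchrony margin to stretch. Divide each player's wins by rounds played, report response times and false starts as usual, and run the block unchanged.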